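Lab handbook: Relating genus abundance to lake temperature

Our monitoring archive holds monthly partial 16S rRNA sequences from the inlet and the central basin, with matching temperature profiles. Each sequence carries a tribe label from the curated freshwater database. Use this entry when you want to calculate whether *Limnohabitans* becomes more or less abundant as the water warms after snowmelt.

Confirm genus membership before fitting any trend. Lhab-A2 appears to contain both *Limnohabitans* and *Polaromonas* relatives associated with snow and ice, so summing labels could create a false preference for cold water.

1. Export references spanning each tribe, and add near-full-length sequences from cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and all other neighbours. A missing genus cannot attract its mislabelled relatives.
2. Strip the gaps and run references and archive sequences through MAFFT together. This matters most, because a fixed alignment keeps its errors and bootstrapping cannot detect them.
3. Select a substitution model from the data and build maximum likelihood and Bayesian trees. Repeat with the original alignment and with everything cut to our amplicon, to reveal groups that depend on alignment or length.
4. Where a tribe splits, record which branch our sequences join, since its label no longer identifies them.
5. Regress abundance on temperature using only sequences supported within *Limnohabitans* at both lengths after realignment, with any covered probe sites agreeing. List doubtful sequences, including Lhab-A4, by family and label, because their genus is unresolved.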